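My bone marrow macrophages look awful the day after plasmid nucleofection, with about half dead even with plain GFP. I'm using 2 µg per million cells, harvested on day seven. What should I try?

The likeliest cause is the DNA itself. Macrophages sense cytosolic plasmid through AIM2, which triggers pyroptosis within hours, and through cGAS-STING, so even clean GFP plasmid kills them. Endotoxin and rough harvesting or pulsing are the next suspects.

Run one comparison with harvested but unpulsed cells, a pulse without DNA, plasmid at 0.25, 0.5 and 2 µg per million, and GFP mRNA. Count live GFP-positive cells at 6 and 24 hours, including the floaters, then act on the pattern.

1. If death tracks DNA dose, use the lowest workable amount or, better, switch to mRNA. Start with 1 to 2 µg per million cells of capped, N1-methylpseudouridine-modified mRNA, which avoids DNA sensing and expresses for a few days.

2. If you must use plasmid, prepare it endotoxin-free and keep it under a tenth of the reaction volume. Better survival with the kit's pmaxGFP points to your prep. The caspase-1 inhibitor VX-765 at about 20 µM may help, but AIM2 can also drive apoptosis, and the drug confounds inflammasome readouts.

3. If the pulse alone kills, check the solution and program (Y-001 with the mouse macrophage kit on the Nucleofector 2b). Keep cells in the solution for under 15 minutes, add warm medium immediately afterward, and transfer gently into antibiotic-free medium with 10 to 20% serum and about 20 ng/ml M-CSF.

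4. If unpulsed cells also suffer, fix the harvest. Grow them on untreated petri dishes, lift with cold PBS containing 2 to 5 mM EDTA, and spin at about 200 g. Day seven is fine.

For sustained expression, transduce progenitors with retrovirus or lentivirus during the first few days, then finish differentiation. I would choose that or mRNA for any inflammatory readout, because cells that survive plasmid will already be making an interferon response.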